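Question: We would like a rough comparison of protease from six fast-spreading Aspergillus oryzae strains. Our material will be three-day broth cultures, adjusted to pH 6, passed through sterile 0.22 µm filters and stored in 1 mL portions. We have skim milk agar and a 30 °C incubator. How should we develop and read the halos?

Best answer: With any zone assay, ask whether the source can expand over the zone, because that makes activity look smaller than it is. Colonies of A. oryzae can do so, which is why they are given three days at 30 °C and then a week at 4 °C, where growth stops and digestion continues.

That concealment requires living fungus on the plate. Your filters remove hyphae and conidia, so the strains' spreading rates are irrelevant and a cold hold is unnecessary.

Cut identical wells in agar of even depth, load equal volumes, and include uninoculated broth as a blank. Incubate overnight at 30 °C and measure the clearings straight away.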